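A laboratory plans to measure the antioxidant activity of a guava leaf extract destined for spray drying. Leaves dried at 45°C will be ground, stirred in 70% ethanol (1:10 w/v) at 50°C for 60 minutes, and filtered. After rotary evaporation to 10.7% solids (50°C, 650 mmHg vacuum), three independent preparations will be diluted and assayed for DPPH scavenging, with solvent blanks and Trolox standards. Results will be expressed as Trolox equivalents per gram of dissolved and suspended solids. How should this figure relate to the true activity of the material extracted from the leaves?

Most of your steps are gentle on guava leaf antioxidants, which are mainly tannins, catechins and quercetin glycosides. Warmth, air and traces of iron from the grinder can oxidise these compounds, but 70% ethanol suppresses polyphenol oxidase, and the extract should be mildly acidic. Substantial loss would need alkalinity or much harsher heating. I would expect roughly a few percent at 50°C, and anything lost during leaf drying precedes the extraction you are asking about.

The evaporator also changes the solvent. As ethanol leaves, chlorophyll, waxes and some less soluble phenolics can precipitate. That would matter if a large share of the activity stuck to the flask or was discarded, but the main phenolics largely stay dispersed, your filtration comes beforehand, and you count suspended solids. Dilution into the usual alcoholic DPPH medium should redissolve most of the active material. Adsorption to filter paper or glass is similarly small against the grams of solids passing through.

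Finally, the extract contributes colour near 517 nm, which a solvent blank does not remove and which would make scavenging look weaker. Guava leaf extract is potent enough, though, to be assayed at roughly micrograms to tens of micrograms per millilitre, where its own absorbance is slight beside that of DPPH.

Your figure should therefore be a fair estimate of the extracted material's DPPH activity per gram of solids, at most slightly low. Mix the concentrate well before sampling for both solids and activity, and use the value as your baseline before spray drying.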